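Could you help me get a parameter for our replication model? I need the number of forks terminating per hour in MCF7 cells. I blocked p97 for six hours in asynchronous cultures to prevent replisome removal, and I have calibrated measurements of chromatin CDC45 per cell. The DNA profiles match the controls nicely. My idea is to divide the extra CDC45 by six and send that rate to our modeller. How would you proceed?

Hold off on dividing. Your calculation assumes that replication continued normally and that the extra CDC45 all marks completed forks. In human lines, this treatment appears to bring the whole cycle almost to a standstill. Cells that stay where they were give matching profiles, and their stalled forks still contain CDC45.

First, find out whether your MCF7 cells advance. Label fresh cultures for half an hour with 10 µM EdU, take a starting sample, wash, and then apply inhibitor or vehicle. Take further samples after three and six hours, and once controls have completed S phase.

Next, stain for EdU and DNA, and place the undivided labelled population on this scale: (mean DNA − G1 peak)/(G2 peak − G1 peak). Verify that vehicle cells go from roughly 0.5 towards 1, and compare the treated gain. Check synthesis separately with an endpoint pulse.

If the treated population lags, your number cannot represent normal termination, and matching cells by DNA content won't rescue it. Try LRR1 or UBXN7 depletion to study retention, and verify progression there before modelling anything.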